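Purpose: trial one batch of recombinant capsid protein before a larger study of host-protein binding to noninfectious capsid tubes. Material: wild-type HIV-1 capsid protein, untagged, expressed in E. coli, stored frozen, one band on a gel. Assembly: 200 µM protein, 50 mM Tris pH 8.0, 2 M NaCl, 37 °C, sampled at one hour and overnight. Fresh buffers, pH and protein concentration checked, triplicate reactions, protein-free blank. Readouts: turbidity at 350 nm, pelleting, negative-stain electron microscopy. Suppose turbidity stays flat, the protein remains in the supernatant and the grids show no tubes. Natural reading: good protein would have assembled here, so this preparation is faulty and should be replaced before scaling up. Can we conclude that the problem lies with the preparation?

A failed assembly only counts against the protein if nothing else in the tube would stop good protein assembling or hide the result. The salt is there to drive assembly, but is 2 M too much? Wild-type capsid protein forms tubes in molar NaCl, and 200 µM, about 5 mg/mL, is ample under those conditions without a cofactor such as IP6. If the salt were precipitating the protein instead, I would get turbidity and a pellet, and I have neither.

Tris also responds to temperature. If I set it to pH 8.0 on the bench, it falls to about 7.7 at 37 °C, which still permits assembly. That temperature should leave the protein folded, and the overnight sample covers a long lag.

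Could I be making tubes and missing them? The salt raises the solution density to about 1.08 g/mL, but protein is near 1.35, so tubes would still sediment. Salt can also spoil negative staining, and rinsing it away can dissolve tubes, so I wouldn't trust empty grids alone. However, turbidity is read in the undiluted reaction, where abundant tubes would scatter strongly. Even if they formed before my first reading, the signal would sit above the blank and the protein would pellet. Fresh buffers, checked pH and concentration, and triplicates make a mixing error a poor explanation too.

That leaves what comes out of the freezer. There is no tag to interfere, but one band tells me only about approximate size and purity. It would not reveal misfolding, oxidation, freezing damage or an altered N-terminus that prevents Pro1 from forming the salt bridge that supports mature assembly. An inhibitor carried in with the stock is also possible. I can't distinguish these causes, but each is a property of this preparation as stored, and each would make it unsuitable for the binding study.

I would expect competent protein to assemble here, and I would have detected it. Given those results, I would conclude that the problem lies with the preparation and replace it before scaling up.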